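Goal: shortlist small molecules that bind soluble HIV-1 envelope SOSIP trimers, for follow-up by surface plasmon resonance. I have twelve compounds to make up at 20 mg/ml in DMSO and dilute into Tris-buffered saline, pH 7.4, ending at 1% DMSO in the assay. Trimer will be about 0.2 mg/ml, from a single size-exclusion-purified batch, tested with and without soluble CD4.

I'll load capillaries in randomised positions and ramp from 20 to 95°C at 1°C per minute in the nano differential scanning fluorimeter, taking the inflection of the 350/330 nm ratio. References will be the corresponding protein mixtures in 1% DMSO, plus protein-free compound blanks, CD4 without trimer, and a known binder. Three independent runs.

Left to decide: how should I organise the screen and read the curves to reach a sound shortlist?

A hundredfold dilution gives 0.2 mg/ml compound, or roughly 400–800 µM for molecules of 250–500 Da, against about 1 µM trimer. That excess suits weak binders, but hydrophobic compounds may precipitate or perturb the protein nonspecifically. Cloudiness, scattering where available, and a dilution series should expose this before it affects the shortlist.

At these concentrations, aromatic compounds may also absorb the excitation light or fluoresce. Constant attenuation only rescales the ratio and leaves its inflection in place, unless little signal remains. Strong or temperature-dependent fluorescence can move the apparent inflection, but the planned compound blanks will reveal it. This is a reason to inspect the separate 330 and 350 nm traces and flag individual compounds, rather than to distrust the screen.

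Soluble CD4 contributes its own unfolding signal and changes the trimer's conformation. A shift in the mixture could therefore reflect CD4 binding or altered peak overlap. The CD4-only curve locates that transition, and testing apparent CD4-dependent hits against CD4 alone resolves the main ambiguity.

The screen is sound as planned. Each run should contain all twelve compounds with and without CD4, using a fixed preincubation and CD4 excess, with several DMSO references and the known binder. Each melting shift should be calculated from the same derivative peak in the matching reference from that run. A reasonable starting threshold is about 1°C or three reference standard deviations, whichever is larger, with the same direction in all three runs. Both stabilisers and destabilisers deserve consideration, although destabilisation is more often nonspecific. Hits with clean curves and concentration-dependent shifts should go to surface plasmon resonance, in the CD4 state where they scored. Optically obscured compounds remain unclassified, an absent shift does not exclude binding, and shift size should not be read as an affinity ranking.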